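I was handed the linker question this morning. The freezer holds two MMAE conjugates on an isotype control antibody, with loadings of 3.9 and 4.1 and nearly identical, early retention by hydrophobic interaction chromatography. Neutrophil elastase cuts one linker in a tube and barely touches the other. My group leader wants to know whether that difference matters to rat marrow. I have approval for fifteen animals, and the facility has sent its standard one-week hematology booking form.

What would a week tell me? Mostly it would report on hydrophobicity, the apparent driver of acute marrow loss, and I have already matched that. Cleavage seems to do its damage cumulatively. I could get two normal blood profiles and wrongly drop the idea.

So I need the room for 29 days. I will put five rats on vehicle and five on each conjugate, at 10 mg/kg intravenously on days 1, 8, 15 and 22. I want neutrophils and reticulocytes predose on days 8 and 22, then at necropsy on day 29, with myeloid and erythroid grading of femur and sternum. I will declare the late comparison primary now.

I should verify equal antibody exposure too. Extra free MMAE from the cleavable linker would be an expected result of cleavage.

If day 8 is quiet, I carry on at the same dose. If the groups already differ widely, I recheck binding and clearance. A gap that opens late and shows in the sections would support the hypothesis. The distinction between early and late injury is still tentative, and my serial counts will let me check it.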